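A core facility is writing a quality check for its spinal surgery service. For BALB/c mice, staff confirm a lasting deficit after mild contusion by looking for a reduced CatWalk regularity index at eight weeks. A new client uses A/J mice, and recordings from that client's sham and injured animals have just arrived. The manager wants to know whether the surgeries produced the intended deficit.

**1. Why might the existing check mislead?**

Uninjured A/J mice already show roughly 50% regularity and abnormal print positions, so a successful mild contusion may change neither.

**2. What should staff measure for this strain?**

They should prioritize girdle support (only both forepaws or only both hindpaws down), followed by four-paw support. Each equals 100 × time in that stance / time analyzed.

**3. What would be convincing?**

They should seek a difference from concurrent A/J shams, tested two-sided, that survives speed adjustment. Because evidence for these readouts is limited, Basso scores should corroborate it.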